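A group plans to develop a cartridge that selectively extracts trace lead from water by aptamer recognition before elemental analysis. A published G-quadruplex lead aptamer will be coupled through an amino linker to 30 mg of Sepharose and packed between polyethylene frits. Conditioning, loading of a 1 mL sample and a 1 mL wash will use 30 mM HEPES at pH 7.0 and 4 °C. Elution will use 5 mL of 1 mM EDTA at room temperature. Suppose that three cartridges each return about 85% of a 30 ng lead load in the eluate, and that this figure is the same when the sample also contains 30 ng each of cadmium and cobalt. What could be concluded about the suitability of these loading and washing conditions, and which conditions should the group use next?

Your 85% recovery, or 0.85 × 30 = 25.5 ng, would show reproducible capture and release, but not necessarily aptamer recognition.

Lead contamination is unlikely to give such consistent figures, and poor elution could explain at most the missing 15%. The absence of potassium is not an obvious fault either, because lead itself can fold these quadruplexes.

The harder problem is that recovery demonstrates recognition only when the rest of the sorbent barely retains the analyte. That is often reasonable for neutral organic targets, but lead is a divalent cation and any DNA is a polyanion. Dilute HEPES supplies few competing cations, so phosphates, bases and any carboxylates left by coupling could hold lead through a 1 mL wash. EDTA would release it from all of these sites.

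Cadmium and cobalt do not settle this. Your load is only 30 ng divided by 207 g/mol, about 0.14 nmol, and the immobilised DNA probably offers a large excess of binding sites. All three metals could be retained without competing. Unchanged lead recovery says nothing about whether the other two were washed away.

You could therefore conclude that these conditions permit lead retention, but not that they are suitable for selective extraction. I think substantial nonspecific retention is likely, though these data cannot establish it.

Next, keep the pH, temperature and elution, but add a competing cation to the conditioning, loading and washing buffer. I would use magnesium nitrate at 0, 1 and 10 mM, since magnesium screens the backbone without competing for the quadruplex channel as potassium can. Run a scrambled, non-quadruplex DNA cartridge alongside, and measure all three metals in the flow-through, wash and eluate. Adopt the lowest concentration at which lead stays on the aptamer but leaves the control, while cadmium and cobalt wash out.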